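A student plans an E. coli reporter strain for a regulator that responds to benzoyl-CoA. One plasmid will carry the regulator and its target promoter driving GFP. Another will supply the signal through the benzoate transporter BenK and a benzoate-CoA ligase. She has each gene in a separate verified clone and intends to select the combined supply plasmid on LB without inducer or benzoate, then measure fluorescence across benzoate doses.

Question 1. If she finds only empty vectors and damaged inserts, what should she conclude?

A hasty verdict of bad assembly would send her into repeated attempts at the same design. In E. coli on rich medium, BenK and a CoA ligase each clone alone but yield no correct clones on one plasmid, even with no benzoate added. Probably, leaky expression converts trace benzoate to dead-end benzoyl-CoA and runs down free CoA. Her two good single-gene clones therefore do not show that the combination is obtainable.

Question 2. What should she build, and how should she check it?

She should put benzoyl-CoA-consuming enzymes on the supply plasmid from the outset. A regulator that merely binds the thioester does not consume it. She first reviews all her maps, intermediates included, and drops any carrying the transporter and ligase without a consumer. She then assembles benK and the ligase gene together with Geobacter metallireducens bbsABCD, which encodes a thiolase and a dehydrogenase.

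After sequencing, she assays thioester formation and checks that added benzoate slows the strain more than a matched strain lacking BenK. Toxic constructs favor inactivating mutations, and an unnoticed one could make a good regulator look unresponsive. Only then does she introduce the GFP plasmid.

Question 3. Is that sure to work?

She has solid grounds for the design: with consuming genes included, the combination can be cloned and keeps both uptake and activation. That knowledge comes from one E. coli cloning system, so in a different vector the benefit is something to test. She can assemble the short and long versions side by side, using the same vector, competent cells and uninduced LB, and compare the fractions of sequence-correct clones. Whether enough benzoyl-CoA remains to trigger her regulator is a separate matter, which her dose series will answer. She should build the version with bbsABCD now and take a verified clone into the fluorescence assay.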